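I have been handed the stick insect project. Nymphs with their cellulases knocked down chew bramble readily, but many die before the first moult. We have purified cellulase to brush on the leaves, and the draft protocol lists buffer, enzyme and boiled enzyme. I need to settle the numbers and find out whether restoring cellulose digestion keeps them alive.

What can these nymphs actually absorb? Bramble protein sits behind walls they can barely open, while anything I brush on is exposed. Even micrograms of boiled cellulase could therefore save some.

I'll pencil that group in halfway between buffer and active enzyme, which means about four times as many nymphs per group. I'll also add albumin at the same mass. Albumin against buffer will show what protein alone does, and active against boiled will show what catalysis adds. I'm borrowing this expectation from another insect, so a small pilot comes first.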